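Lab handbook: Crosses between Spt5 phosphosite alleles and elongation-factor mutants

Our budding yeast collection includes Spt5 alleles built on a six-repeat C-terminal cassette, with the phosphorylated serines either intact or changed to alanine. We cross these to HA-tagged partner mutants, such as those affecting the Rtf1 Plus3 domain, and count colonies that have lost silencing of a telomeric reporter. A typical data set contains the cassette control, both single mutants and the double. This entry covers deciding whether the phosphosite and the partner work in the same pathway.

Test the double mutant at native repeat number before assigning any pathway. The cassette is shorter than the natural array, so a cassette double carries three mutations. The third can convert epistasis into strong synergy, even if the cassette control looks wild-type and the alanine mutant alone is unaffected by length.

1. Order a synthetic native-length array with every repeat substituted, and integrate it at SPT5. This changes the site while preserving length and genomic context.

2. Build all eight combinations of length, site and partner genotype. The usual four strains cannot reveal a dependence on length. The short, unsubstituted array with the mutant partner shows whether truncation is enough to cause the interaction.

3. Calculate expectations within each length. For single-mutant frequencies a and b over negligible background, use a + b − ab for independence and about max(a, b) for epistasis. Report uncertainty across biological replicates, because low frequencies make these difficult to separate.

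4. Draw the conclusion from native length, since only that double isolates the two intended changes. Epistasis supports one pathway, particularly alongside binding data. Synergy restricted to the cassette means that length buffers the combined defect. Synergy at both lengths favors separate contributions, but can also come from partial-function alleles in one pathway.

5. Put the unsubstituted cassette into a sensitized background, such as one with weakened silencing, alongside the full-length alleles. This can expose effects hidden in healthy cells. Do not use a complete array deletion as a stand-in, because deletion and shortening can behave differently.

6. Measure a second phenotype, and include HA-tagged wild-type partner with each array allele. The tag itself can produce what looks like a double-mutant defect.

This precaution rests on limited evidence from one protein pair, and neither its frequency nor its mechanism is known. The eight strains will show whether it matters for your partner.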